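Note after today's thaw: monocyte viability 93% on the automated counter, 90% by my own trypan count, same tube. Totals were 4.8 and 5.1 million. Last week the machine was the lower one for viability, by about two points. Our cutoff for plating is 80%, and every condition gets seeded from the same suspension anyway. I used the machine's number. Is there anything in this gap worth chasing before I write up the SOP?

No, there's nothing here to chase. Three points of viability and about 6% in total count are within ordinary counting error, and the direction flipped from last week, so I have no sign of a consistent bias. Both readings clear the 80% cutoff comfortably, and any small seeding error is shared by every condition. Using the machine's number was fine.

In the SOP, I'll name the automated counter as the standard method, record its settings, and specify mixing just before sampling, reading promptly after adding dye, and seeding by live cell count. I'll keep the manual count as a backup for visible clumps or debris, or for viability within about five points of the cutoff. I can go ahead and write it up.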